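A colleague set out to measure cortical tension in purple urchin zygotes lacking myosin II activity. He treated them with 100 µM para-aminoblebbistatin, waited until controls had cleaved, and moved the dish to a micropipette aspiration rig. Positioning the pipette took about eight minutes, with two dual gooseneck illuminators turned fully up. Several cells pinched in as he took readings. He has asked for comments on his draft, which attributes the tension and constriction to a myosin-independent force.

Those eight minutes under the goosenecks put the conclusion in doubt. Para-aminoblebbistatin is described as photostable, yet 5–7 minutes of intense white fiber-optic light can undo its cleavage block with no change of medium. Arrested cells already have myosin and actin gathered at the equator, which probably explains why they constrict so quickly. His readings may therefore come from cells with working myosin.

He should repeat the measurements with the culture under foil, transferring a fresh aliquot each time and positioning the pipette quickly in dim transmitted light. Each aliquot should be discarded afterward. To find a safe working time, he should expose spare aliquots on the rig for different periods and compare their furrowing with that of treated siblings left dark at the same temperature.

He should also monitor the bath temperature. The evidence for release is qualitative, and although drug inactivation is the apparent cause, heating has not been ruled out. The claim of a myosin-independent force should come out of the draft pending these measurements.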